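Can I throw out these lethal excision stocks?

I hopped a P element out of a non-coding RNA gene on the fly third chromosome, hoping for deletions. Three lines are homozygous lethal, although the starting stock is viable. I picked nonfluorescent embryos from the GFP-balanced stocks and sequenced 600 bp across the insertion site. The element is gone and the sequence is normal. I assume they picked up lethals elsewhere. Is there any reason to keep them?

Best answer: Lines like yours arise when transposase cuts out the element and the cell repairs the break. The site can be restored while a few bases are gained or lost 1–2 kb away, probably during repair. Nobody knows how often, so keep the stocks and check.

Amplify overlapping fragments from homozygous embryos, covering the whole gene, its promoter and at least 2 kb on either side of the site. Sequence even normal-sized products, alongside the parental insertion stock. Confirm new changes by fresh PCR. These could be the alleles you wanted.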